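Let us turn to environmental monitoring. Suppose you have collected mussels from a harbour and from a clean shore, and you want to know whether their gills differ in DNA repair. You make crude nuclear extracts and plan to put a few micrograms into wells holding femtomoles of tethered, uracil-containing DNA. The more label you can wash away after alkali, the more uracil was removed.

What else are you pipetting in? You are adding many DNA-binding proteins, and they probably settle on your substrate. So expect little cleavage, and even less as you pass about half a microgram. Give them other DNA to bind. Put herring sperm DNA in every sample and standard from the beginning, trying 1 µg/ml first. These numbers are only starting points for mussels, so vary the competitor at your top load and take the least that gives full cleavage without shifting your standards. Then dilute the extract and confirm that activity tracks protein.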